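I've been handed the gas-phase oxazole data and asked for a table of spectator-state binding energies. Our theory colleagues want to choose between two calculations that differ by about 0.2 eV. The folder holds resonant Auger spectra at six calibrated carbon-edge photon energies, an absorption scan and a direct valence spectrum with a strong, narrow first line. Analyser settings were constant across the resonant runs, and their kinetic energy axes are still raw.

Every entry in my table will be hν minus a kinetic energy, so the verdict depends on how I fix those axes. My first impulse is to use the narrow line. But the nuclei move while the molecule is core-excited, and an origin that dominates direct ionisation can get lost among other vibrational levels. If I label one of those as the origin, all my binding energies come out low by one to a few tenths of an eV. That is enough to favour the wrong calculation.

Could I fit the band with its direct spacings, or match its leading edge? Neither is safe, since both the progression and the edge may have changed. I need the band that resonance disturbs least, whether or not it is sharp.

First I'll calibrate the direct spectrum on its adiabatic origin, which is trustworthy there. Next I'll match resolutions and overlay each isolated participator, or one-hole, band on its direct counterpart at all six energies, with height and offset free. This comparison deserves most of my time. I can't predict the winner, and it must also stay strong enough to locate, which may rule out orbitals with little density on the excited carbon.

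Having chosen, I'll read BE_ref from the band's prominent peak in the direct spectrum. Its adiabatic energy would be wrong unless the two coincide. Then I'll measure that peak's position, KE_ref, in each run and add Δ = (hν − BE_ref) − KE_ref to the entire axis. The spectator energies follow from BE = hν − KE, using the corrected values.

Before sending anything, I'll plot Δ beside the absorption scan. If they rise and fall together, my reference is probably moving. If no band is stable, I'll request calibrant or off-resonance data at identical settings. My uncertainty must cover the precision of BE_ref and leftover shape changes, and if it approaches 0.2 eV, I'll say that these energies cannot separate the calculations.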